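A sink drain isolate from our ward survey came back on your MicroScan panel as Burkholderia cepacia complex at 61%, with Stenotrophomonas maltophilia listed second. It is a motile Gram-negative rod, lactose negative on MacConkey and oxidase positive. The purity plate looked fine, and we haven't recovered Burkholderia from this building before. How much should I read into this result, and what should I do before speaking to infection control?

Treat it as an unidentified non-fermenter for now. A 61% call is too weak to report, and biochemical panels often confuse B. cepacia complex with Stenotrophomonas, Ralstonia, Cupriavidus and Achromobacter, all plausible in a drain.

The positive oxidase doesn't exclude S. maltophilia. Although traditionally described as negative, some strains are truly positive and others can read positive with one product and negative with another. That entry alone can push the software towards a different non-fermenter.

I would work in this order:

- Repeat the oxidase on fresh growth from tryptic soy agar, using a plastic loop, controls and the stated reading time. Use another manufacturer's product if you can, since the same one would repeat any bias. Burkholderia is typically weak and slow. If it is now negative, look up the existing biotype with oxidase negative: S. maltophilia at 85% or more points to the oxidase step. If both products are positive, keep that entry.
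- Get MALDI-TOF on a single colony, as it separates these genera in minutes. Failing that, send it for 16S sequencing. Species within the cepacia complex generally need recA sequencing at a reference laboratory.
- If there will be a wait, set up DNase agar and hold it for 72 hours. S. maltophilia is usually positive and B. cepacia complex negative. A clear zone around a polymyxin B or colistin disc also argues against Burkholderia, although resistance settles nothing.
- Freeze the isolate in 15% glycerol at minus 80°C for possible typing, and search the ward's last six to twelve months of patient cultures for both organisms.

For a routine survey with no related cases, it is reasonable to take a day or two to confirm. Call infection control today if there are possible cases, if the ward has cystic fibrosis, intensive care or severely immunocompromised patients, or if confirmation will take longer. You could say, "We have a non-fermenter from one drain. B. cepacia complex is possible but unconfirmed, and further identification is under way."

Even if confirmed, a drain isolate alone doesn't show transmission. Meanwhile, keep medicines and patient supplies out of that sink's splash zone.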